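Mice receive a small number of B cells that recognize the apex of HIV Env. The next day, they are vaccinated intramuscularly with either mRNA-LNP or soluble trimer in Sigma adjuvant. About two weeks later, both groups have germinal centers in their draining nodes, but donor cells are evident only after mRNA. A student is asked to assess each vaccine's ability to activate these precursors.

**1. Has the protein been shown to be incapable of priming?**

No. Using one route looks fair, but this formulation can perform very poorly in muscle while working intraperitoneally at an identical dose. The host germinal centers offer no assurance that the apex was intact. Loss of trimer structure is a possible, untested explanation.

**2. Which experiment would answer the question?**

Deliver the protein intraperitoneally and examine the spleen on days 8 and 13. Each mouse needs 10 μg in 100 μL of PBS, mixed with 100 μL of Sigma adjuvant for at least 25 minutes. Calculate 100 × donor germinal center B cells ÷ all germinal center B cells, and check specificity with antigen and epitope-knockout probes. Leave the mRNA arm unchanged, and retain intramuscular protein as an extra control for route.

**3. What would a splenic response establish?**

It would show that the protein can prime these cells. It would not rank the formats themselves, since tissue, route, effective dose and membrane anchoring differ. Support for the route effect is limited to one formulation in mice, so try both routes with others.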